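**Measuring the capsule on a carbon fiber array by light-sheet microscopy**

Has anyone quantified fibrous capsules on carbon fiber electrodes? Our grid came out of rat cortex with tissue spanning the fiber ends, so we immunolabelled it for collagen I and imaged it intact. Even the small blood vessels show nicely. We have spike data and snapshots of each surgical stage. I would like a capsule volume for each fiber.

**Accepted answer:** That "capsule" may include ordinary pia torn away during retrieval, which also stains for collagen I. Before measuring, map its vessels from the tip side, mirror the map, and position it on your pre-insertion snapshot where the grid went. Corresponding branches indicate pia, so omit that tissue from capsule volumes and assess any scar separately. This is unproven for carbon fibers, so try misaligned maps as controls. Then check the affected channels. Strong spikes up to retrieval suggest the fibers penetrated and collected pia coming out, whereas weak recordings leave penetration uncertain.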